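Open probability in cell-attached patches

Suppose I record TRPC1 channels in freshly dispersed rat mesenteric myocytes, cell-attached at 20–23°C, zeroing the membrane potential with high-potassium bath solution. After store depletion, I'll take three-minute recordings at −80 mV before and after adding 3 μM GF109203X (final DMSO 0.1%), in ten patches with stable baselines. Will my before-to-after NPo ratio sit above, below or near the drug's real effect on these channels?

Your ratio is only biased by something that changes between the two recordings or alters the drug's action, so it helps to go through the preparation on that basis. The dispersal enzymes, glass, room temperature and store-depleting treatment are common to both periods. High potassium depolarises the cell and can admit calcium, but that should have settled by the time you have a stable baseline. It also holds the resting potential near zero, so any effect of the drug on potassium channels will barely move your patch voltage.

DMSO is the one passenger that arrives with the drug. To mislead you, it would have to change NPo by an appreciable fraction of the drug's effect. At 0.1%, or about 14 mM, it adds little osmotically and usually does little to channel gating. Having it in the baseline solution too removes the question.

Rundown would push the ratio down and exaggerate inhibition. However, cell-attached recording preserves the cytoplasm, and your baselines are stable. PKC inhibition should remove much of the store-operated TRPC1 activity in these cells, and imitating that would take a collapse in activity just after addition, which is unlikely across ten patches.

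Slow access would push the ratio up. The pipette shields the outer face of the patch, but GF109203X crosses membranes and reaches PKC from inside, so the seal is no obstacle. At 3 μM, modest losses to tubing should still leave ample inhibitor. You just need to keep the first few minutes of onset out of the second recording.

I expect your ratio to sit near the drug's real effect under these conditions, with NPo falling substantially. Taken as after divided by before, it should be well below one. Start the second three-minute recording once activity has levelled off, and the design is sound as it stands.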